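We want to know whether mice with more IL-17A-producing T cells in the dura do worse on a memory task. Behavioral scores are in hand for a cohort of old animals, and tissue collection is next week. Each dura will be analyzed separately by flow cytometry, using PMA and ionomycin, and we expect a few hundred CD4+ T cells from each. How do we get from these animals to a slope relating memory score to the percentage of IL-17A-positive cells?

The usual route is to digest each dura and stimulate the suspension, but this reportedly leaves substantially poorer viability than stimulating the tissue whole. Follow that loss through to the slope.

Each percentage comes from n surviving CD4+ T cells. If a fraction p is positive, its counting variance is p(1−p)/n. At 10% positive, the standard error is three percentage points with 100 cells and one point with 900.

Independent noise in a predictor shrinks its fitted slope by approximately V/(V + E), where V is the true variance between mice and E is the average counting variance. When these are equal, the slope halves. Cell death raises E, and selective death could also shift p itself. You therefore want as many survivors as possible, which means stimulating before digesting.

1. Peel off each dura in ice-cold PBS, keeping it whole.
2. Incubate it for 4 hours at 37°C in 5% CO₂ in RPMI containing 10% serum, 10 mM HEPES, 20 ng/mL PMA, 1 µg/mL ionomycin and brefeldin A at the supplier's working concentration.
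3. Only then digest it, for 30 minutes at 37°C, in 1 mL RPMI containing 2% serum, 10 mM HEPES, 2.5 mg/mL collagenase D and 125 µg/mL DNase I.
4. Vortex, pipette firmly, filter at 70 µm and wash twice in cold PBS.
5. In a V-bottom plate, stain for viability and surface markers, then fix, permeabilize and stain for IL-17A.
6. Regress memory score on the percentage, reporting n for every mouse.

Two sensible but untested additions are to keep brefeldin A in the digest and to pool in cells pelleted from the stimulation medium.

The viability premise rests on one laboratory's unquantified observation. Before using the cohort, try both orders on spare matched duras, comparing viability, live CD4+ counts and signal above an intact dura given only brefeldin A.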